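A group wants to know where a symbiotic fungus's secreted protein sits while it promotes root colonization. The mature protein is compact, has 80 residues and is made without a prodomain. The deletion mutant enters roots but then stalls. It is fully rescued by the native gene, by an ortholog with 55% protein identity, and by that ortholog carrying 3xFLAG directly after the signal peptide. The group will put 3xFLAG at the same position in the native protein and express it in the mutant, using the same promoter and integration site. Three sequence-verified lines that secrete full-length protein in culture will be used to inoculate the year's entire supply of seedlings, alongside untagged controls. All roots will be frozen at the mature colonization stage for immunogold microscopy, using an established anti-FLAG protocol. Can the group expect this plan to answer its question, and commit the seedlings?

The gold particles will answer the question only if they mark a protein that is doing its job in a colonized root. Using the same promoter and integration site makes an expression difference unlikely, and sequencing excludes a cloning error. With no prodomain, there is no later maturation step expected to remove the tag, and secretion of full-length protein shows that the signal peptide still works. The established protocol and untagged controls should take care of background labelling.

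That leaves me with whether the tagged native protein is active. Three constructs rescue the mutant, but the one going into the seedlings is not among them. The tagged ortholog is encouraging, since it probably shares the fold and performs the same function. Yet 55% identity means that about 36 of 80 positions differ, and 3xFLAG adds 22 mostly charged residues, over a quarter of the protein's own length. One version could have a free amino terminus while the other packs it against the core, or has a basic patch that the acidic tag would cover. Secretion in culture would look normal in many such cases, and three lines offer no protection because all make the same fusion.

If the tag does disable it, there is no untagged copy to compensate. The fungus would enter the roots and stall, just as the deletion mutant does. At harvest the untagged controls would be fully colonized, while the tagged samples would lack the very structures the group wants to examine. Any gold would show an inactive protein in an arrested interaction, and there would be no seedlings left for another attempt that year.

I think the fusion is more likely to work than to fail, but the ortholog does not make me sure enough to stake a year on it when a direct test takes so few plants. The group should first inoculate a small batch with the three lines, alongside the mutant and the untagged rescue, and commit the remaining seedlings only to lines that reach mature colonization.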